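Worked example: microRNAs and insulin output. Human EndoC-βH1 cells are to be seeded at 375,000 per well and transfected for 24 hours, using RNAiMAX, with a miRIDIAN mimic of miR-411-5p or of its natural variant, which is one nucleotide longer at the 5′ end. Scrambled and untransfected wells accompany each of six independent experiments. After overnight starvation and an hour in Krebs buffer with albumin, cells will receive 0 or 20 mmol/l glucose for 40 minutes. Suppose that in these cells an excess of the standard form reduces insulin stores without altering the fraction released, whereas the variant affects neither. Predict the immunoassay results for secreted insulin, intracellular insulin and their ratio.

You can think of secreted insulin as the amount stored multiplied by the fraction released. If stores fall and that fraction holds, secretion must fall in proportion, even though the release machinery works normally.

One question is whether two mimics differing by a single nucleotide really give you different activities inside the cell. To blur the comparison, much of one would have to be converted into the other, or both would have to act on the same targets. These mimics are supplied as mature duplexes, so they bypass the Drosha and Dicer cleavage that generates alternative ends. Argonaute then anchors and protects the guide's 5′ end, and the extra nucleotide shifts the seed, changing target recognition. A routine qPCR assay might struggle to distinguish the forms, but that would not mean the cells confuse them. Substantial blurring is unlikely.

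With the standard miR-411-5p mimic, you should therefore see less intracellular insulin and proportionally less secreted insulin per well than with the scrambled control, at both 0 and 20 mmol/l glucose. The ratio of secreted to intracellular insulin should match the control at each concentration. For illustration, a 25% fall in stores would give about 25% less secretion and the same ratio. The variant should match the scrambled wells on all three measures, and untransfected wells should be similar. Glucose should raise secretion and the ratio in every group, with the same fold stimulation. Report the absolute amounts alongside the ratio, because normalising to content alone would hide the standard form's effect.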